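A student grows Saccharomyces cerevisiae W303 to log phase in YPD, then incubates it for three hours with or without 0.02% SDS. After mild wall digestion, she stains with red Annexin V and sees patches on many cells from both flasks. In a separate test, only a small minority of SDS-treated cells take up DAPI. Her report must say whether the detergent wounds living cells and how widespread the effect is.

**1. Most people would first count all patch-bearing cells and subtract the control. Why does that fall short?**

Healthy mothers expose phosphatidylserine at bud scars, and about half of a growing population is scarred. A newly wounded mother may therefore add nothing to the count, and SDS may alter how common mothers are. Support for this scar signal is limited, so she should verify it in untreated W303.

**2. What should she count instead?**

She should counterstain with Calcofluor white and focus through each cell. A patch over a chitin ring belongs to a scar and is rejected. A patch over a chitin spot stays, because wounds accumulate chitin. For each flask, she reports 100 × (cells with a patch outside scars) / (cells scored), recording lysed and uniformly stained cells apart.

**3. Does scarce DAPI entry mean wounds are rare?**

No, rapid calcium-dependent resealing may hide most of them. She should incubate undigested cells with DAPI for 15 minutes in plain medium, SDS, 20 mM EGTA, and SDS plus EGTA. Widespread entry only in the last supports repaired wounding, but gives no exact rate because EGTA may sensitize cells.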